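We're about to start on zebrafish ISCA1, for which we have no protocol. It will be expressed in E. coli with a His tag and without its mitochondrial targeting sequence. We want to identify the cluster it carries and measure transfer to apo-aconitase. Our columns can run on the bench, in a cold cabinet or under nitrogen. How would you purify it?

An uncleaved targeting sequence often raises fears about solubility, but you're leaving yours off. My concern is that, with no history for this protein, you'll be choosing its handling by family reputation. That is an unreliable guide when close relatives respond differently to the same precaution.

In this family, the precaution is working without oxygen. Mouse ISCA2 purifies well that way, while His-tagged mouse ISCA1 can precipitate, despite staying soluble and almost fully loaded in air. The effect is unexplained and findings vary among labs, so for the fish protein it's only a suspicion to test. Nitrogen might lose your preparation. Equally, air might change the cluster's type or binding site, leaving you to characterise an artefact.

Halve a single pellet and run cold Ni-NTA purifications in both atmospheres with the same buffers. Compare the UV-visible spectra before anything else. If they differ, suspect oxygen and use nitrogen.

If they match, choose the larger cluster yield. Assuming one [2Fe–2S] per dimer, take occupancy as the smaller of iron and sulfide per monomer, multiply by moles of soluble monomer, and divide by two.

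If you recover protein only in air, compare whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labelled cultures. These should identify the form in E. coli, though not necessarily that in the fish. Whichever route wins, measure transfer under nitrogen with DTT present.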